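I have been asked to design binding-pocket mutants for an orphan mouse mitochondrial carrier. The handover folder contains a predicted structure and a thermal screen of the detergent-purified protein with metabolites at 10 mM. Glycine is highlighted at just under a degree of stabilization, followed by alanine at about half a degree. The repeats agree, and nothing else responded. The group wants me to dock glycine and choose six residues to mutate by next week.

Every residue I pick will depend on glycine being a real ligand, and this folder doesn't establish that. Glycine and alanine can nonspecifically lift a carrier's Tm by around 0.5–1°C at this very concentration. Docking would hand me a pose anyway, and we could lose months mutating around it.

Does anything here argue for recognition? The repeats don't, because a general stabilizing effect repeats too. Alanine's resemblance to glycine could simply mean that they share that effect. The blank results elsewhere are what I would expect if we never screened the substrate. What I lack is the response of other proteins.

First, I'll recalculate each shift as Tm with metabolite minus Tm without, and make sure the errors come from separate preparations.

Second, I'll request the oxoglutarate, phosphate and ADP/ATP carriers, whose substrates are unrelated to these hits.

Third, I'll run all three beside ours with each amino acid at 10 and 50 mM, keeping detergent, lipid and buffer as alike as the proteins allow. I mustn't be persuaded by dose dependence, which either explanation could produce.

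Fourth, I'll refer each protein to its own baseline and compare them dose by dose. If ours shifts while the rest remain within error, I have a candidate. If they rise together, the hit is probably nonspecific. I won't borrow a numerical threshold, since the effect is known from few carriers, is unexplained and may differ in our detergent. Real glycine carriers exist, so I'd still pursue a shift far above the others.

Fifth, any candidate goes into liposomes, because binding doesn't prove transport, and that result will take priority. If our protein won't survive reconstitution, I'll look for genetic or metabolomic evidence.

Today I'll tell the group that the mutant list should wait for this comparison. At present we have no convincing ligand to dock, and if the other carriers respond like ours, our next job is a broader screen.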